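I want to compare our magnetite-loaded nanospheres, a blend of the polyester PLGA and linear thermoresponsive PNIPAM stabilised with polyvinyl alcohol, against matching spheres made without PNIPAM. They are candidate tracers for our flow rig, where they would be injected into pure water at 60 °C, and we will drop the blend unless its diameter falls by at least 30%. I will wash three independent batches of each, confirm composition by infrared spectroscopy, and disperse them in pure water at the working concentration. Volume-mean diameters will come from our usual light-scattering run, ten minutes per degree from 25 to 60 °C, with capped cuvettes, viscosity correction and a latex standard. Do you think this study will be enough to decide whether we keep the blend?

Magnetite absorbs light and can make particles attract one another, so it could distort scattering measurements through local heating or clustering. At ordinary laser powers in a dilute suspension, heating should be slight, and the spheres without PNIPAM would expose either effect. Polyvinyl alcohol adds a hydrated layer that may thin on warming, but both formulations carry it, so it is unlikely to create a false difference.

PLGA provides the structure, but it also has a glass transition, typically around 35 to 50 °C depending on grade and hydration. PNIPAM collapses near 32 °C, when the surrounding polyester may still be rigid. Above the glass transition, the matrix can rearrange and hydrolyses faster. The PNIPAM is linear, so no crosslinks hold it in place, and it can leach while soluble or separate from the softened polyester and make surfaces sticky once collapsed. The diameter at 60 °C may therefore depend on how the spheres got there.

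The usual run covers 35 degrees at ten minutes each, or nearly six hours, with over three hours above 40 °C. In the rig, the spheres will heat as quickly as the injected liquid mixes, so collapse and softening will occur almost together. A sudden contraction that is possible on injection could be weakened by hours of rearrangement or hidden by aggregation, to which a volume mean is sensitive. Conversely, gradual loss of material could produce shrinkage that never occurs in the rig. The latex standard, initial infrared spectra and PNIPAM-free spheres cannot reveal how the blend responds to sudden heating.

As it stands, the study is not enough to decide. Dependence on heating history is a substantial risk, although its size and direction are uncertain. Inject a small volume of each batch of both formulations into pure water already at 60 °C, reaching the working concentration, and follow diameter over the rig's residence time. Apply the 30% threshold to that measurement, relative to the starting diameter at 25 °C.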